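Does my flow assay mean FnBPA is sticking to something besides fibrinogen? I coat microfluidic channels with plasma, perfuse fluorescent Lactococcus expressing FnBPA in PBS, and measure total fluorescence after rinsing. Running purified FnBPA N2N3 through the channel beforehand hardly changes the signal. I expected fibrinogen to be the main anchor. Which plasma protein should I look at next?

Most people would first add more FnBPA domain, but that may just add footholds. FnBPA helps bacteria stick together in biofilms. Once its domain is bound to your coating, it could catch FnBPA on passing cells, replacing the attachment it prevents. Using PBS without zinc does not exclude this, and total fluorescence cannot distinguish clusters from an even layer.

Keep fibrinogen on your list and switch blockers. ClfA N2N3 binds the same end of the fibrinogen gamma chain. Prepare parallel channels with buffer, ClfA, FnBPA and a related domain verified not to bind the coating. Start each protein at 6 µM for 40 minutes at room temperature, rinse, and perfuse as before. Calculate 100 × treated mean / buffer mean, and take images to measure the share of bacteria in clusters.

If ClfA lowers the signal and the control does not, fibrinogen is implicated. New clusters at an unchanged signal after FnBPA point towards bridging. That explanation is extrapolated from limited evidence on FnBPB, so check whether immobilised FnBPA domain alone captures your strain but not its empty-vector counterpart.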